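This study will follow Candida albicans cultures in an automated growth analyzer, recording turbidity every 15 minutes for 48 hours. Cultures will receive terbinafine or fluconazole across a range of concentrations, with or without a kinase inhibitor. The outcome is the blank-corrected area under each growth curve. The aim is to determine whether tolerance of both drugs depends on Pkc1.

The terbinafine comparison will use staurosporine at the highest dose preserving about 90% of growth. Cercosporamide, though more selective, will serve only with fluconazole, because it can yield false negatives with terbinafine and reportedly protects hypersensitive mutants against it. Frequent readings cannot correct such interference. Each area will be divided by that of its matching antifungal-free control, and lower ratios with inhibitor will indicate sensitization. As compatibility evidence is sparse and does not transfer between ergosterol inhibitors, every pair will be screened for improved growth at inhibitory doses. Attribution to Pkc1 will remain provisional until confirmed genetically.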